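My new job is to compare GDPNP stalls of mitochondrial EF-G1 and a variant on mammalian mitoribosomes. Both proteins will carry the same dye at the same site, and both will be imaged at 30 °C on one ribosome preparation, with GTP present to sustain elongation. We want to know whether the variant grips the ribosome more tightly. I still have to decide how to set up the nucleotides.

Unequal bleaching shouldn't confuse things much, given the identical labelling. What bothers me is reading residence time as grip when a bound protein has two possible exits. It might leave with its inhibitor, or swap the inhibitor for substrate and leave after catalysis. If the second route is faster, I am timing the swap.

A variant that merely recaptured GDPNP more readily than GTP would then stay longer, and from a single mixture I would wrongly announce tighter ribosome binding.

Bacterial EF-G seems to escape by that second route, exchanging nucleotide in place, and its long events grow severalfold longer as well as more frequent at high GDPNP:GTP. I can't assume that the mitochondrial factor does so, and each protein needs its own titration. I'll use 0, 10, 33 and 75 percent GDPNP at a fixed nucleotide total, with light dim enough for the longest dwells. I'll fit a slow lifetime and a slow fraction for every sample. Flat lifetimes would let me compare departure rates directly. Rising ones would point to exchange, and I would report both curves without calling their difference grip.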